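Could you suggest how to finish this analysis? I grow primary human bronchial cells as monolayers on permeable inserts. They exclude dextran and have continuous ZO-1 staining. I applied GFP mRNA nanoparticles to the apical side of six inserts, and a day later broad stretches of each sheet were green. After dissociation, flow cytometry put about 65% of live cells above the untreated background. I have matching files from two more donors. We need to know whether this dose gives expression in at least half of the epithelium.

Your flow cytometry data can answer this. Location becomes a concern when only about 1% of cells or fewer are positive, because a few unpolarized cells lying on a sealed sheet could then supply the whole signal. You have 65%, spread across broad areas. Even if 3% of your cells lay on top and all were green, the rate within the sheet would be (65 − 3)/97, or about 64%. Classifying cells in confocal stacks would not change your decision.

Proceed with the standard analysis.

1. Gate out debris, doublets and dead cells.
2. Set the GFP threshold on each donor's untreated cells and apply it unchanged to that donor's treated samples.
3. Calculate 100 × GFP-positive live singlets / all live singlets for each insert.
4. Confirm that recovery and viability are similar with and without treatment.
5. Average the inserts within each donor, then report the three donor means and their spread.

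If the other donors are also comfortably above 50%, the dose meets your goal.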